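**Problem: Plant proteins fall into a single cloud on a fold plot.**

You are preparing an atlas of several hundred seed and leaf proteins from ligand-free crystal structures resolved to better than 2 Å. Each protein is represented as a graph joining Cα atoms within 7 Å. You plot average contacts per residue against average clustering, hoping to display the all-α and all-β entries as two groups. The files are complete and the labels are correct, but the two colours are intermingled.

**Recalculate the plot over a series of contact cutoffs, paying closest attention to the region around 5.5 Å.** Keep both measures until you have done so.

**Cause.** A 7 Å radius hides a difference that these averages can detect. The likely reason is that it completes triangles in sheets as well as helices, whereas a tighter radius preserves mainly the helical ones. The groups begin to part below roughly 6 Å. At 5.0 Å, however, residues have only two or three links, clustering nearly vanishes and the groups reverse order. A scan in whole ångströms can therefore miss the useful region.

**Procedure.**

1. Generate graphs across 5.0–8.5 Å, spacing the cutoffs 0.1 Å apart between 5 and 6 Å. Leave consecutive residues connected.
2. Obtain mean degree from k = 2E/N, where E counts edges and N counts residues.
3. Obtain C by averaging 2t/[d(d−1)] over residues. Here d is the number of partners and t is the number of edges among them. Enter zero for residues with fewer than two partners.
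4. Train a logistic regression on k and C for each cutoff, and pick the cutoff from the training set. Use hundreds of proteins, because a few dozen can look deceptively well separated.
5. Verify each class's accuracy on families excluded from training, and give the working range in the caption. Describe any remaining overlap as applying to the cutoffs you tried.

**If the range is too tight.** With all heavy atoms present, connect only consecutive residues, hydrogen-bond donors and acceptors (3.8 Å), side-chain carbons of hydrophobic pairs (5.0 Å), side-chain nitrogens and oxygens of oppositely charged pairs (6.0 Å), and disulfide sulfurs (2.2 Å). Adjust the hydrogen-bond limit first. It is forgiving from about 3.4 to 5.0 Å. Connecting every heavy-atom contact will not cure the overlap.

**Limit.** Neither remedy gives α/β or α+β entries a region of their own.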